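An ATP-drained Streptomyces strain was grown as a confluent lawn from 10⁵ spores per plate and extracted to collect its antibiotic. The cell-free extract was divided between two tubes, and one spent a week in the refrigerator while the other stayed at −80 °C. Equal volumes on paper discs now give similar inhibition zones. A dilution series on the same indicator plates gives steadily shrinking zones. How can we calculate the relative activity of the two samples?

Diffusion gives approximately d = a + b·log₁₀(C), where d is diameter and C is concentration. Subtracting the frozen sample's equation from the refrigerated sample's gives an activity ratio of 10^(Δd/b).

When producer strains are compared, crowding can activate the control, probably through starvation, which calls for about 10³ spores per plate. Reports of that effect are mixed, so check several densities in such work. These tubes, however, hold one extract, so plating affected both identically. Fit b from your dilutions and calculate as usual. Similar zones mean similar activity within the assay's precision.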